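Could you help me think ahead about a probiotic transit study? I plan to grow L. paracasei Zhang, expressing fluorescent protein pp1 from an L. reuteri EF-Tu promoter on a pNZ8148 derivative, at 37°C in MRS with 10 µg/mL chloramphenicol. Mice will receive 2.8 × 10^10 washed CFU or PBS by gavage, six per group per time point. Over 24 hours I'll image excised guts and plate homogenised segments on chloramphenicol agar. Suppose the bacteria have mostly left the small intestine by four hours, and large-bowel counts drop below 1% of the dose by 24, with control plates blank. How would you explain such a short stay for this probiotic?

Gavaged bacteria travel with the gut contents unless they attach or multiply fast enough to replace those carried away. In a mouse, a liquid dose largely clears the small intestine within a few hours, mixes in the caecum and is mostly excreted within a day. Acid and bile kill some cells on the way, and the survivors meet a dense resident community that already holds the nutrients and attachment sites.

Could the burden of the plasmid and fluorescent protein have shortened the stay? For that to explain your result, the unlabelled strain would have to grow nearly fast enough to offset washout. Incoming lactobacilli usually manage few divisions in a conventional mouse gut, and even a 20% growth penalty over three doublings would change counts only about 1.5-fold, against your fall of more than a hundredfold. So few divisions also leave little opportunity for plasmid loss, and the four-hour clearance is set by peristalsis, which moves cells regardless of modest differences in shape.

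The short stay is therefore ordinary transit without substantial colonisation, as expected for a single probiotic dose given to mice with an intact microbiota. The blank control plates support the colonies being your strain. Since 1% of the dose is still 2.8 × 10^8 CFU, plenty of live cells may remain at 24 hours, but keeping numbers high would take repeated, probably daily, dosing.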